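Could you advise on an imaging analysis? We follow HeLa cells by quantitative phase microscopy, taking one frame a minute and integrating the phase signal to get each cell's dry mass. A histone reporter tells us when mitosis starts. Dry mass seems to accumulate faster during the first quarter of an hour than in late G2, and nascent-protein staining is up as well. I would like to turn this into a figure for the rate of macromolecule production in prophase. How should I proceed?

Dry mass includes small solutes, so your microscope can count material taken up during mitotic swelling as growth. A few tenths of a percent matter over so short a window, and higher translation does not rule this out.

Image matched dishes in vehicle or EIPA, which inhibits sodium–proton exchange. Try 10 µM, maintained from one to four hours before mitosis. Verify suppressed swelling with a true volume measurement and confirm normal G2 growth. For every cell, calculate slope divided by mean mass over the last 30 minutes of G2 and first 15 of mitosis, then form the mitotic-to-G2 ratio. Vehicle minus EIPA, using mean ratios, estimates the swelling-associated share.

Alongside, give unarrested cultures ten-minute O-propargyl-puromycin pulses, and compare prophase-to-G2 signal between treatments. With translation unchanged, plot the inhibited rate as your proxy for net production and show translation separately. If translation declines, the comparison is unresolved.

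This control has only limited support, from weighed suspension cells, and ion uptake remains a hypothesis. Measure the effect in your own stock instead of assuming its size.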